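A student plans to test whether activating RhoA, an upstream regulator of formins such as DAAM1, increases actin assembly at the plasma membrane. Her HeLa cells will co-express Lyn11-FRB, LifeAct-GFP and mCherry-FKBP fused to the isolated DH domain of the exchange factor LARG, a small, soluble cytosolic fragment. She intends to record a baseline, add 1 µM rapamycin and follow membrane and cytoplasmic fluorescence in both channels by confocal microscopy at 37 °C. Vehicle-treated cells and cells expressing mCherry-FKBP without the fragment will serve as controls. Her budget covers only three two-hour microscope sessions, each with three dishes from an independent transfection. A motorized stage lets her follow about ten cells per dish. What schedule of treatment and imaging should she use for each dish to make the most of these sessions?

Two hours shared among three dishes leaves forty minutes each, so the schedule depends on how quickly the system responds. A small cytosolic fragment reaches the membrane by diffusion, and 1 µM rapamycin should recruit it within about a minute, with actin changes expected over the next several minutes. There is no slow release from another compartment to wait for. Recruitment is effectively irreversible, however, and reaches the whole dish, so each dish offers one activation. Vehicle can come first, letting the same cells serve as their own controls.

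Now consider what a brighter green edge would mean. LifeAct binds existing filaments as well as new ones, and RhoA also drives myosin contraction. A cell that pulls in or rounds up can crowd its cortex into the confocal slice without assembling more actin. Frequent early images help here, because a rise at the membrane with a fall in the cytoplasm, before the outline moves, is better evidence of assembly than a late bright rim. Even that would not single out DAAM1 or exclude slower disassembly.

Could the arriving mCherry leak into the green channel, or rapamycin affect actin through mTOR? Both would also occur with mCherry-FKBP alone, so her control covers them. Bleaching and the disturbance of pipetting should show up during the vehicle period. None of these needs another dish.

She should therefore use two LARG dishes and one fragment-free dish per session, rotating their order. Each gets ten minutes to settle while she chooses ten cells, followed by three minutes of baseline, ten minutes with matched vehicle and fifteen minutes with rapamycin, totaling 38 minutes. She should image both channels at every position about every twenty to thirty seconds, compare equal periods after the two additions, and judge assembly from frames before the edge retracts. This gives about sixty test cells and thirty control cells across three independent replicates, and is very likely to capture recruitment and any prompt actin response.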